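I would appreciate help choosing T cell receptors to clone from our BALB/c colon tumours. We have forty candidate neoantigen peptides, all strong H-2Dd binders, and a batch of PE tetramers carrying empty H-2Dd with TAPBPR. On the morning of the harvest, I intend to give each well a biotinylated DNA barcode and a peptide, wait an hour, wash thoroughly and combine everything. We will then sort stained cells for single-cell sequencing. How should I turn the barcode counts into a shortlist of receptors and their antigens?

Your shortlist depends on each barcode staying with its own peptide, so the most important change is to make the library several days before the harvest.

After an hour, H-2Dd still holds TAPBPR even when the peptide is a strong binder. Thorough washing leaves that bound chaperone in place. You could need two to three times as much tetramer for equivalent staining, and so miss weakly stained clones. TAPBPR also catalyses peptide exchange, which could move antigens between barcodes in the pool. Counts alone would not reliably reveal that.

1. Attach the barcodes in separate wells.
2. Give each well its peptide at ten times the molar amount of H-2Dd monomer, and leave it overnight at 4 °C. A higher dose or temperature is not an established substitute. Include irrelevant-peptide and no-peptide wells.
3. Next day, add biotin in tenfold molar excess for an hour at room temperature.
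4. Pass about 1,000 volumes of PBS over each preparation in its own 100 kDa spin filter.
5. Run every retentate on SDS-PAGE. Use the no-peptide lane to locate TAPBPR at around 45–50 kDa, and require that band to be absent from each library member. The timing evidence comes from a single peptide, so check all forty.
6. Where the band lingers, prolong loading, confirm that the peptide really binds, then wash and check again. Combine only those that pass, hold them at 4 °C and use them within three weeks.
7. Set the staining dose by titrating a member with known cognate cells against refolded and irrelevant tetramers. Its EC50 may remain two to three times the refolded value, although 1 µg/mL generally stains well.
8. Sort, sequence and group cells by paired receptor chains. Favour clonotypes in which several cells show the same barcode clearly above the irrelevant controls.
9. Express those receptors and verify each assignment with an individual tetramer and peptide stimulation.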